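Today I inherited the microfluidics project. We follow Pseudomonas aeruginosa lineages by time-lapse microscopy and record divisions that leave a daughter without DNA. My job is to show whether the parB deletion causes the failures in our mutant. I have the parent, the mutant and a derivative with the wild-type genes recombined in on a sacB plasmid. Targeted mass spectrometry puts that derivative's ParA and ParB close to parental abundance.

The natural move is to load the derivative as my rescued control, since its protein levels look right. But mass spectrometry averages over a population just as a blot does. It cannot tell me whether each cell has the right balance at the right moment. An integrant like this may keep losing chromosomes, and I could wrongly clear the deletion of blame.

So I need to finish the exchange before booking the microscope. I will select on sucrose, then use PCR and sequencing to find clones with one intact native locus and no vector or deletion allele.

I will film that revertant beside the other three strains, with identical medium, flow and settling time. I want at least 5,000 cells scored across independent runs, and I will test swimming and swarming on plates.

If the revertant recovers, the defect belongs to the replaced region, whatever the integrant does. Evidence on integrant failure is slim and its mechanism is unknown, so my movies should also check for partial improvement.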